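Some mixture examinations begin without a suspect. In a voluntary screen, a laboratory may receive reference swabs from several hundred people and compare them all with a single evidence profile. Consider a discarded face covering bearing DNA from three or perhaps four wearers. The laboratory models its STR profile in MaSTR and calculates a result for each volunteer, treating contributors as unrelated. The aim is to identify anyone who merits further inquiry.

A hurried screen could implicate many uninvolved volunteers. With one surplus contributor modelled, expect their Simple ("sub-source") LRs to exceed 1, probably because different loci can match different wearers. Screen on the Overall ("sub-sub-source") LR instead: calculate a whole-profile LR for each of the N wearer positions, sum these, and divide by N. Non-wearers should then mostly fall below 1. Run both counts and disclose differences. No dependable error rate is established, so pass simulated non-contributors through each model, checking that no more than about one in 1,000 reaches 1,000.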